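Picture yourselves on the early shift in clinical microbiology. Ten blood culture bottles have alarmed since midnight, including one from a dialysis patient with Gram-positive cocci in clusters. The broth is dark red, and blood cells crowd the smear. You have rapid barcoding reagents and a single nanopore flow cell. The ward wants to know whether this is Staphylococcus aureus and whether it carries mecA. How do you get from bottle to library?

A bottle alarms because microbes have multiplied enormously inside it. The human cells have not multiplied, and mature red cells have no nuclei. However bloody the broth looks, only around a third of its sequence is human.

You may still be tempted to remove those cells, so work out the reward. Divide one by the microbial fraction, and you find that flawless depletion buys roughly 60 percent more data. Against that, depleted preparations can be impure enough to kill pores, costing you all ten answers. Carryover is the suspected cause, though it is unproven and some laboratories avoid trouble.

So take 1–1.5 mL of broth directly into an inhibitor-removing extraction, such as BiOstic Bacteremia. Then look at A260/230, which should reach 2.2, and A260/280, which should reach 1.8. If either falls short, clean with 1.8× AMPure XP beads. A sample that remains dirty stays out of the pool. Barcode 200 ng of each, and let the computer discard the human reads.

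On your first runs, track host fraction and pore survival yourselves. Whatever mecA shows, susceptibility testing still follows.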